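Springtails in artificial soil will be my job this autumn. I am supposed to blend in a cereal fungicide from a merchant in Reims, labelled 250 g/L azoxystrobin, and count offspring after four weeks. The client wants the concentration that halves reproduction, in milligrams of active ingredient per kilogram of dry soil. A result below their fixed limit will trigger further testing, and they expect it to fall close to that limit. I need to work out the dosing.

Being close to the limit makes the bottle's real strength my first concern. Fungicides and insecticides sold for French crops assay at about 75 to 140% of their stated content. Mixing into soil carries a stock error along just as spraying does. With a weak bottle I would overstate the concentration the springtails withstand, and might wrongly spare the client further tests. No amount of careful weighing would warn me.

So I'll homogenise the product and submit three individually diluted portions for chromatography against certified azoxystrobin. A fourth, with a known addition, will measure recovery. If the replicates scatter badly or recovery is off, the sampling or analysis must be fixed before I adjust anything.

After that, 250 g/L stands if it is within the assay's uncertainty. Otherwise the measured value replaces it, and the client sees both. Each batch needs millilitres of product equal to target (mg/kg) × dry soil (kg) ÷ content (g/L), added through a diluted stock. I'll schedule soil preparation for after the assay comes back.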